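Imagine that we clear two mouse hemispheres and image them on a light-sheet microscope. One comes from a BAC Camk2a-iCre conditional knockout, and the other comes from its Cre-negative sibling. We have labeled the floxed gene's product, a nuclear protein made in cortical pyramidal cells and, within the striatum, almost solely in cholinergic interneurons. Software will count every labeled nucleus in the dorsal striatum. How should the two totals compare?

You might expect a tie, since Camk2a suggests projection neurons. Yet this line also recombines in about eight of every ten striatal cholinergic interneurons. Multiply that fraction by the cholinergic share of positive nuclei, and you have the predicted loss. For an efficiently deleted gene like this, expect roughly 80–90% fewer nuclei to stain, even with the neurons still alive. That estimate is thinly supported, so check it by staining a reporter cross for choline acetyltransferase. Then count cholinergic cells in the knockouts to distinguish missing protein from missing neurons.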